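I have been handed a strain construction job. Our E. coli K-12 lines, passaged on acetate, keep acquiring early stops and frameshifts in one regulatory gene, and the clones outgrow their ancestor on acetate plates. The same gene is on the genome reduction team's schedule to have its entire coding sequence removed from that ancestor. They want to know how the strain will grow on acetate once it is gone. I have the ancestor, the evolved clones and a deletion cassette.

Is a deletion the right strain to build? I would hesitate if I were being asked whether those stops and frameshifts caused the adaptation. Such alleles leave most of the gene in place and might retain some activity. A deletion can even have the opposite phenotype under selection, so that question would need the exact changes rebuilt in the ancestor.

But the team intends to remove the whole coding sequence and wants to know the consequence. Complete loss is the question, and the deletion answers it directly. I will use the cassette.

I need to confirm both junctions and the absence of the gene, and keep a few independent isolates. If the marker stays in, the wild-type control should carry it too. Then I will bring the cultures to equal density and spot tenfold dilutions side by side on the acetate medium, with a glucose plate to reveal any general growth defect.

Whether the knockout grows better, worse or the same, I can report that as the effect of removing the gene.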